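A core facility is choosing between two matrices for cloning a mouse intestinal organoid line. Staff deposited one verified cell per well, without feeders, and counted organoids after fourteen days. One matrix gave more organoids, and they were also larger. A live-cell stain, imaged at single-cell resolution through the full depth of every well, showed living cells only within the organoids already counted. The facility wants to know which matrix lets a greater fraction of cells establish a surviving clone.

The right calculation follows from the ways a seeded well can end up. Its founder may leave a visible organoid, a living clone too small to notice, a lone surviving cell, or nothing alive. Ordinary inspection lumps the last three together.

Let v be the fraction of wells with a visible organoid. Let a be the proportion of those holding a living clone, and b the corresponding proportion among the remaining wells. Adding the two routes to success gives the frequency:

f = v × a + (1 − v) × b.

The second term causes trouble when one condition produces many tiny clones. Its b is then substantial, v understates its frequency, and slower growth can be mistaken for rarer founders. That is when apparently empty wells need replating alongside the others to reveal their colony-forming cells.

In this facility, the stain found no living cells outside the counted organoids. The negative wells therefore contain nothing that could grow on replating, and b is zero. A living organoid descended from one verified cell is itself a surviving clone, so a is one when living organoids are scored. The expression reduces to f = v, and the usual count is correct.

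The analysis takes four steps.

1. For each matrix, count the wells that received one cell and call that number n.
2. Count those with a living organoid on day 14 and call that number k.
3. Calculate cloning efficiency as k/n, with a binomial confidence interval.
4. Estimate the difference between the two efficiencies with its confidence interval, and check that its direction holds across any independent platings.

The facility can choose the matrix with the higher efficiency if the difference exceeds the sampling uncertainty. Organoid diameter can be reported alongside as a separate measure of growth. The conclusion applies to clone establishment by this line over fourteen days, and it requires no secondary culture.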